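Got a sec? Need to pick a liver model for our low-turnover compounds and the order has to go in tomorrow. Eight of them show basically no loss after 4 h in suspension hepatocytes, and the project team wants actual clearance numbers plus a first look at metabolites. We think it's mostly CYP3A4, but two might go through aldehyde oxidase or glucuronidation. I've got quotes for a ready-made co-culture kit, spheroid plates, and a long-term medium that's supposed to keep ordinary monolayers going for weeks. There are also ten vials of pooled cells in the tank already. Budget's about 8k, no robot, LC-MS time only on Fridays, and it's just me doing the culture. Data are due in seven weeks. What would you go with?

I'd order the ready-made co-culture. It has the strongest track record for low-turnover clearance, allows up to seven days without a medium change and leaves you little to develop. Spheroids give you few cells per well for metabolite work, and the long-term medium depends on your pooled cells being plateable, which many suspension lots aren't.

Before ordering, confirm delivery within three weeks, that 8k covers two runs with stromal-only controls, and that the donors have documented CYP3A4, UGT and ideally aldehyde oxidase activity.

After the supplier's recovery period, dose at 1 µM in serum-free medium with no more than 0.1% DMSO. Use separate duplicate wells for 0, 4, 24, 48, 96 and 168 hours. That's 96 wells for your eight compounds, so allow extra for controls and metabolites. Include midazolam for CYP3A4, carbazeran for aldehyde oxidase, zidovudine for glucuronidation and a slow benchmark such as tolbutamide. Stromal-only and cell-free wells will reveal background loss and evaporation, which can hide slow depletion. For metabolites, dose separate wells at 10 µM and collect at 48 and 168 hours.

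Quench in cold acetonitrile with internal standard and store at minus 80°C. Dosing on a Thursday puts your last sample just ahead of a Friday slot. Develop the LC-MS methods while you await delivery, run by week four and keep week six for repeats.

Calculate intrinsic clearance from the log-linear slope using the hepatocyte number alone, and report an upper limit if loss is under about 20%. Aldehyde oxidase clearance tends to be underpredicted, so flag those values. Meanwhile, use a vial or two of your pooled cells to look for glucuronides and hydralazine-sensitive oxidation of the two suspects, since metabolites can show up without measurable parent loss.

If the kit can't arrive in time and your pool is certified plateable, use the long-term medium with the same controls.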